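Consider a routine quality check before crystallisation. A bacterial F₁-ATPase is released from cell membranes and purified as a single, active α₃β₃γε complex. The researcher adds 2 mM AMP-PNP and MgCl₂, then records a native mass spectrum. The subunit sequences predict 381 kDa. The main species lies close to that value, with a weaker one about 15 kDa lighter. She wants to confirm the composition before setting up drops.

The choice of analogue matters to stoichiometry when a ring has to be built from separate subunits. In that setting, AMP-PNP may give only α₂β₂γε although ADP or ATPγS allows the third αβ pair to join. Reports disagree about how widely this applies, so anyone reconstituting an enzyme should compare the nucleotides directly.

Here, however, the cells built the ring, and AMP-PNP was added after purification. No pair remained to be incorporated, and the ordinary mass assignment is appropriate.

Add the sequence masses as 3M(α) + 3M(β) + M(γ) + M(ε), including any tags. Compare the sum with the mass obtained from the charge series, allowing a small excess for bound nucleotide and adducts. Agreement near 381 kDa identifies the intact complex. The species 15 kDa below it fits loss of ε, which commonly detaches during measurement. Loss of an αβ pair would instead remove roughly 110 kDa.

The researcher can record the sample as α₃β₃γε and proceed to crystallisation in AMP-PNP. She has no need for a series of assembly reactions.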